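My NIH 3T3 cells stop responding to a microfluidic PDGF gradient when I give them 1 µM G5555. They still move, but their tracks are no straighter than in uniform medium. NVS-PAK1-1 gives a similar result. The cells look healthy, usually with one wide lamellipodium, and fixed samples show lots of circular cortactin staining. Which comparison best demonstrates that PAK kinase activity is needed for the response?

Those cortactin circles, together with the single wide lamellipodium, suggest excess PI3K signalling. In fibroblasts, inhibited PAK seems to linger on active Rac as a scaffold, promoting PIP3 patches and actin waves that may overwhelm your gradient. Two compounds can agree simply because both create that inactive protein. The comparison you need is therefore dual PAK and PI3K inhibition against PI3K inhibition alone.

Start by quantifying what you saw, as the mechanism is still a model and other groups get mixed results. At your assay's dose and timing, count rings in 100 or more cells per replicate, measure spread area, and blot for phospho-AKT and total AKT alongside vehicle. Carry on even if the ratio goes down, as it does in some cancer lines, because a blot can miss local patches.

Next, prepare eight conditions by running vehicle, G5555, LY294002 and both drugs in chambers with and without a gradient. Begin at 10 µM LY294002 and pretreat for one hour. Using tracks of equal duration, calculate:

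Persistence = net displacement / path length.

Response = persistence with gradient − persistence without gradient.

Look at LY294002 alone first. If it abolishes the response, rescue cannot answer your question. Otherwise, compare how much response G5555 removes in its presence and absence. Use your staining and blots to establish that the combination removes the excess signalling, confirm that PAK is still inhibited, and retune the doses if either check fails.

Co-inhibition can restore gradient-induced persistence in fibroblasts. If yours recover, they can respond without PAK catalysis under those conditions, and incomplete recovery points to a partial PI3K contribution. If they still fall short of LY294002 alone, a direct requirement is supported, although unproven.

Report speed and alignment separately, and remember that LY294002 has other targets. For an independent check, PAK1/PAK2 knockdown should produce no extra rings itself and should weaken their induction by G5555.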